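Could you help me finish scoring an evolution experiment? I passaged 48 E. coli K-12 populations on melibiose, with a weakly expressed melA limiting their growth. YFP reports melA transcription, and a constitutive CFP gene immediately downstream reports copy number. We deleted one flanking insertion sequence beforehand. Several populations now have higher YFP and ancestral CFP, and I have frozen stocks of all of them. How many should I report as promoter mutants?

This pattern can arise from a promoter mutation or from amplification that stops short of CFP. Melibiose rewards extra melA but not extra CFP, however close it lies. Your deletion removed only the commonest duplication route, and repeat-independent duplications can still outcompete rare promoter substitutions.

Before counting, isolate bright clones with minimal unselected growth, because amplifications collapse. Run qPCR on melA itself against a distant single-copy locus, calibrated to ancestral replicates, and sequence the same clones' promoters. Count promoter mutants once reconstruction confirms their effect. Unchanged CFP cannot establish single copy.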